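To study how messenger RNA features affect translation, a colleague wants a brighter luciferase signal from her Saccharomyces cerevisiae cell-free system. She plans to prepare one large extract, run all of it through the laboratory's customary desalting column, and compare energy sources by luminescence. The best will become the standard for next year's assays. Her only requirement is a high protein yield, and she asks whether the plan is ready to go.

Each luminescence reading comes from an energy source working together with a particular extract. If all the extract is desalted, the screen can identify only the best source for desalted extract.

That restriction matters in Pichia. In crude Pichia pastoris DSMZ 70382 lysate making green fluorescent protein, fructose-1,6-bisphosphate (FBP) gives around twice the yield of creatine phosphate with creatine kinase, although creatine phosphate is expected to win in gel-filtered lysate. Filtration might be responsible, or the reversal might reflect differences in reporter, readout or batch. FBP also works in Saccharomyces lysate, but she needs to check whether it comes out ahead there. One plate will serve.

1. Make a single clarified lysate and divide it in two, so that batch differences cannot decide the outcome.
2. Desalt one half and keep the other crude and cold, without dialysis.
3. Match the lysate concentrations, because dilution on the column could otherwise look like poor activity.
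4. Give each half FBP in one set of wells and creatine phosphate with creatine kinase in another. The Pichia level of 40 mM FBP is a starting point.
5. Run all four pairings at a few magnesium levels, since their optima may differ. Use triplicates, the same luciferase template and matching no-template controls.
6. Omit added NAD, cyclic AMP and phosphate. In crude Pichia lysate the first lowers yield and the others give no detectable benefit, and she cannot count on them to rescue FBP after desalting.
7. Read the plate under one set of conditions, subtract the backgrounds, and compare the pairings at the best magnesium level for each.

She should revise the plan to hold back half the extract from the column, then standardise on the combination of preparation and energy source that yields most.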